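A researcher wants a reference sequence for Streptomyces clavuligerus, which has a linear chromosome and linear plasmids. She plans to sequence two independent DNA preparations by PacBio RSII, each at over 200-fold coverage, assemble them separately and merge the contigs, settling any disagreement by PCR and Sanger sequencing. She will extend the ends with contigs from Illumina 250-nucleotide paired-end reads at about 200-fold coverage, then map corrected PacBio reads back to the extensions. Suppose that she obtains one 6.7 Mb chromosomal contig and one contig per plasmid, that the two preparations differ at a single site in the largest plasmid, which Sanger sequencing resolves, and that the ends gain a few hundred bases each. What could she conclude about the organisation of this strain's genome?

Her two preparations share a sequencing method, so their agreement removes random errors but would not expose a repeat that misled both assemblies identically. A false join, though, would generally need a near-identical repeat longer than the reads. At 200-fold coverage, many PacBio reads will span rRNA operons and insertion sequences. Separate assemblies differing at just one resolvable site also leave little room for merging to have invented a structure.

The ends differ from the interior because terminal proteins and palindromes make them harder to recover. Gaining a few hundred bases fits that expectation, and mapping long reads back checks that the extensions are attached correctly. The last few nucleotides could still be missing, and a long terminal inverted repeat could be collapsed, which would show as doubled coverage. Neither would change the number of assembled replicons.

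She can reasonably conclude that this strain has a linear chromosome of about 6.7 Mb and separate linear plasmids, including the largest, with a large-scale structure reliable enough for a reference. The single discrepancy is a local matter settled by Sanger sequencing. She should describe the ends as extended, reserving any claim of exact telomere sequences for direct confirmation.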